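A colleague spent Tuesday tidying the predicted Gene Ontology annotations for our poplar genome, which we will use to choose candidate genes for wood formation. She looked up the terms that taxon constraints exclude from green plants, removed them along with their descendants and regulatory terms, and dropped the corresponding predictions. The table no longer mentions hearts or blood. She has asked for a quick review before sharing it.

The filter needs redoing, because it also removes plant biology. Regulation of vasculature development is curated for plant genes, although the process it regulates has been restricted to vertebrates. Wood formation candidates could disappear with it.

Return to the unfiltered table. Make an allowed list from experimentally supported terms across all green plants, add plant-only terms, and include their ancestors, noting where each came from. Use the constraints to flag entries for individual review. Keep real plant processes, reject annotations that look computational despite manual evidence codes, and recompute the ancestors. Circulatory system development may enter through a valid term, and hiding it from outputs is a sensible but untested remedy.

Next, move each prediction outside the list to its most specific allowed ancestor along every upward path. Save the original and regard the new labels as hypotheses.

Before sharing, account for every lost experimental annotation, trace the remaining animal terms, and look for valid functions among the exclusions. Any claim of better accuracy would need a test on held-out experimental annotations.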